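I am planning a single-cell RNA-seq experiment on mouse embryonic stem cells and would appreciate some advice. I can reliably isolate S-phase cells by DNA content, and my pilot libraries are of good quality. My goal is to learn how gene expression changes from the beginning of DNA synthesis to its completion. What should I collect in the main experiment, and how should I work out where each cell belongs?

The usual first move is to convert Seurat's cell-cycle genes to mouse symbols and run CellCycleScoring. Be prepared for it to call most of your S-phase cells G1. That label is assigned whenever both scores are negative. It would cover about a quarter of cells if the scores were independent and centered on zero, but loosely matched control genes guarantee no such thing. The small S group will tend to be less than roughly 40% replicated, and the small G2/M group more than roughly 70%. None of this justifies discarding cells or doubting your isolation.

Progression markers differ greatly between cell systems, so design the experiment to find your own.

1. Sample the whole of S-phase and add G1 cells as an unreplicated reference.
2. Recover DNA and RNA from every cell, which is the essential choice. Lyse with carboxylic acid magnetic beads to capture chromatin, and prepare full-length RNA libraries from the supernatant.
3. Sequence the amplified DNA to around four million reads per cell. Tally reads in 40–80 kb windows, enlarging them if counts are sparse.
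4. Adjust for the G1 reference and classify windows as replicated or unreplicated with a two-state hidden Markov model.
5. Score each cell as 100 × replicated windows / analyzed windows, ignoring X, abnormal chromosomes and blacklisted regions. Use only scores of 10–90%, as very early and very late cells are easily confused.
6. Fit a generalized additive model of log expression against score for every gene. Apply a false discovery rate of 0.01–0.05 and require at least 1 TPM in 20% or more of cells. Plan on a few dozen markers.
7. Construct a diffusion map with those markers and check its agreement with the score. Repeat it in your pilot data, where Plk1 should increase along the trajectory.

These markers are not validated for assigning all phases. Evidence for the mislabeling is also limited, applying best to 2i/LIF cultures with S-phase cells scored alone, so tabulate the default calls in your pilot to see how your line behaves.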